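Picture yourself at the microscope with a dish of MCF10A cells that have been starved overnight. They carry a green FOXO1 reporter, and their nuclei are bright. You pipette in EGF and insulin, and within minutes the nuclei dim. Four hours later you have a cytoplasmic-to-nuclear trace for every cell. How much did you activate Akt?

You will want to measure that first jump. But block Akt completely and you should still see a jump, which dies away in about an hour. Other kinases probably contribute, so the early signal overstates Akt. Instead, take each cell's median from 90 to 240 minutes and subtract its resting median. Then verify the window with two different Akt inhibitors in separate dishes. Both should hold the ratio near baseline throughout it, while vehicle cells stay high. Change the cells, reporter or stimulus, and you must establish that timing again.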